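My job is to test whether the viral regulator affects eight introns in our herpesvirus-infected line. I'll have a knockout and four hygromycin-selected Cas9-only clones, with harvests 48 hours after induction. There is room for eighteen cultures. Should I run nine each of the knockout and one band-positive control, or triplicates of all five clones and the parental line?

Nine replicates are tempting, but my only baseline would be something we had already altered. If the alteration overlaps with the treatment, I lose the overlap. It's like judging a protein's toxicity against a fluorescent tag that itself kills fragile cells: the ratio looks reassuring because both groups suffer.

For me, that would mean a control already low in regulator. Its splicing could resemble the knockout's, and I'd cross off real targets with tight error bars.

A band won't protect me, since selected controls can express far below parental levels, and nobody knows how commonly. So I'll take the triplicates, induce everything together, and blot against diluted parental lysate with loading and induction markers. I'll interpret a null only against controls near the parental level, with parental splicing measured beside them.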